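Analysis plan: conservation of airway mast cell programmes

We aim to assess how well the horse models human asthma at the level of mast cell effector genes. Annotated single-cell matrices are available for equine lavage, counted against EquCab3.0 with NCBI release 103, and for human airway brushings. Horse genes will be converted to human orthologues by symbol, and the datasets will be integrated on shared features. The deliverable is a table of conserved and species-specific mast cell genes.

Gene identities will be checked before conversion, because this equine annotation appears to name tryptase RET. Matching symbols directly would make tryptase look human-specific and RET horse-specific. We will rank markers of the equine MS4A2-positive, FCER1A-positive cluster by fold change and align the proteins of unexpected entries, RET first, with human tryptases. Reassignment will require high homology, roughly 275 residues rather than 1,100, and the catalytic histidine, aspartate and serine. A verified entry will be compared with human TPSAB1 and TPSB2 combined, since this evidence cannot distinguish them.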